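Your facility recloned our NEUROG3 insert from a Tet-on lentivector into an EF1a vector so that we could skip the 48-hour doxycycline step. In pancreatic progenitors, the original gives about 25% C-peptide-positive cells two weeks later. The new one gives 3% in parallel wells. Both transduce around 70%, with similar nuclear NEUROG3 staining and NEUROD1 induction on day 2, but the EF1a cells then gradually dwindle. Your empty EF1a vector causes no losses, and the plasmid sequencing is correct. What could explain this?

The likeliest cause is that EF1a never switches NEUROG3 off. It is normally transient, and your dox withdrawal reproduced that. The matching day 2 results suggest that delivery and initiation are fine.

1. Sustained NEUROG3 probably impairs maturation and survival. Run the Tet-on vector with 48-hour versus continuous dox, including untransduced cells on dox. Similar losses with continuous induction would confirm that duration is the problem.
2. NEUROG3 also stops division, so untransduced cells may overgrow the rest. Absolute counts with NEUROG3 and cleaved caspase-3 staining on days 2, 5 and 9 will separate dilution from death.

Either way, I'd return to Tet-on, since less EF1a virus won't restore the pulse. If you need to avoid dox, try one or two daily NEUROG3 modified mRNA transfections.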